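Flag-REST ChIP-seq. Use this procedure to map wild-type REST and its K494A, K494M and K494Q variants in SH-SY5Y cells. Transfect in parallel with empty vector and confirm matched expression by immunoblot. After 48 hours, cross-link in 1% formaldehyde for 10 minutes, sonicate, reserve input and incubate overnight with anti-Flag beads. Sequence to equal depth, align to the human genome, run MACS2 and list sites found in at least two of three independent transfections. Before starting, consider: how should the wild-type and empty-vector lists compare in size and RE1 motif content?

Wild-type REST should give a much longer list, roughly thousands of sites, with RE1 motifs concentrated at the strongest summits. Empty-vector cells contain no Flag-tagged protein and should give few peaks. Anti-Flag beads can recover some open, highly transcribed chromatin nonspecifically, and this background can recur between transfections. To erase the contrast, however, it would have to rival REST's tight binding to a long, distinctive motif. Calling peaks against input and requiring replication removes much of it, and the remainder has no reason to favour RE1. Expect a large, strongly RE1-enriched wild-type list and a small empty-vector list with motif content near background.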